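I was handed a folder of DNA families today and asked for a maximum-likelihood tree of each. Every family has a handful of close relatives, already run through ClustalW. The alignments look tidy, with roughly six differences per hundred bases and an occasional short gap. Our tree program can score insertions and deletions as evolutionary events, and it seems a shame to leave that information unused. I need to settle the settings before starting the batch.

What would that option be trusting? It assumes that every residue in a column is homologous, with at most one insertion per column. ClustalW squeezes columns together even in sequences this similar, so I would be fitting histories to some columns that the aligner invented. The tidy appearance tells me little, since such errors barely move identity or gap content.

I should therefore ask what the trees are for. If it is branching order, I'll treat gaps as missing and expect a slight edge. If relative branch lengths matter, the indel model may still score about a tenth better, provided the gaps are mostly single bases. I'll tally their lengths.

The evidence for that slight edge is thin, but I can test it. I'll simulate similar families, remove the gaps, and realign with the same settings, tuning until the realigned identity and gap content resemble mine. Then I'll run both methods on both versions, compute 100 × (indel − missing) / max(indel, missing) from their topology success rates, and bootstrap over trees. The realigned figure decides, because I will never have true alignments for this folder.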